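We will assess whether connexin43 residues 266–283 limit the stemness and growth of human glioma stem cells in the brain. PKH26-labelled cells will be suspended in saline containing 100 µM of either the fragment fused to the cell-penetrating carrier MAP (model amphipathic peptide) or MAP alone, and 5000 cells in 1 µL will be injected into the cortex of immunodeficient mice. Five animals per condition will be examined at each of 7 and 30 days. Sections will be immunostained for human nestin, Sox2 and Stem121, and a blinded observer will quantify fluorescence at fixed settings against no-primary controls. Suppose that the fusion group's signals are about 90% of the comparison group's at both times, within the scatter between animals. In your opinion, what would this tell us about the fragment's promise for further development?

Let's begin in the tube, before anything reaches the brain. We have cells in saline with 100 µM MAP, either alone or carrying the fragment. A carrier control normally accounts for modest effects of the carrier, but MAP is a cationic, amphipathic helix that permeabilises membranes at low micromolar concentrations. We are roughly tenfold or more above that range, with no serum to bind it.

Could the cells soak it up harmlessly? Each microlitre holds 100 pmol for 5000 cells, or about ten billion molecules per cell. As a rough estimate, that equals or exceeds the number of lipids in a cell's plasma membrane. Dilution in the brain comes too late, because lysis can occur within minutes in the tube and syringe. The fusion retains the same helix, so we should expect heavy killing in both groups, although not necessarily to the same degree.

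Now what are we comparing at 90%? Probably two largely failed grafts, with a few survivors, debris and injection-track background. PKH26 would not reassure us, since it persists in dead membranes and the phagocytes that ingest them. No-primary controls define background but cannot tell us how large a healthy graft should have been. If both groups showed abundant, intact Stem121-positive cells expanding between days 7 and 30, we could take the comparison more seriously, but similar fluorescence alone does not establish that.

So this result would tell us very little about the fragment's promise, and we should not drop it on this basis. Most likely the carrier destroyed most of the cells on which it was meant to act. We should measure viability after the actual preparation and holding time, then repeat with a less lytic carrier such as TAT, or a verified non-lytic dose, including saline-only and scrambled-fusion groups.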